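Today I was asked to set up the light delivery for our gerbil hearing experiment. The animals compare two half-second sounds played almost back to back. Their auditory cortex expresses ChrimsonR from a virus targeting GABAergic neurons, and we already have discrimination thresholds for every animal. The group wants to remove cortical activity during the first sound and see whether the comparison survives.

Most people would copy 40 Hz or calculate a rate from channel and synaptic decay. But cortical suppression can greatly outlast both time constants, so I could lose the second sound too. I will instead try 10 Hz, 2 ms and 2 mW, then bracket that rate during awake recordings. I want the minimum that stops firing yet lets it return quickly for sound two. These settings come from scant mouse data and may not suit gerbils. Each region needs checking anyway, as mouse superior colliculus takes about 20 Hz.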